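An ingredient added only to support an experiment can change its outcome, because abundance makes weak interactions count.

One enzyme assay detects its product as it pushes a fluorescent dye out of a hollow host molecule. The solvent DMSO binds that host feebly, but outnumbers the dye so heavily that it empties the host beforehand. Active and inhibited reactions then look alike.

Similarly, when gluconate replaces chloride around neurons, their recycled vesicles can stop acidifying early, as though chloride were essential for finishing. Yet with less pH buffer they finish, slowly. Trapped buffer probably absorbs a limited supply of protons. In both cases, something held constant shapes the result.

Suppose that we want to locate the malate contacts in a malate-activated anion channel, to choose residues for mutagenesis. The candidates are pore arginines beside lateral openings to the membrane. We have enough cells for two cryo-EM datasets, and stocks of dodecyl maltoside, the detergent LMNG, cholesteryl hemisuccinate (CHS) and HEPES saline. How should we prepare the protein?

Any stabiliser we choose will surround the protein throughout. If it resembles the ligand, it may take the ligand's place, as DMSO takes the dye's. CHS is such a molecule: its sterol can lodge in a lateral opening while its succinate binds the arginines that coordinate malate. It probably competes with malate and holds the pore in lipid-plugged states, so we could miss the very contacts we want.

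Unlike DMSO, CHS need not be abundant in the whole solution, because it concentrates in micelles. A nominal 20 µM can stay bound against 10 mM malate, so omit it from solubilisation onward. Extract in dodecyl maltoside, exchange into LMNG, and collect data with and without malate. Classify both sets on the pore and lateral openings without imposing symmetry. Look for malate in any unplugged classes, and test the contacts it suggests by mutagenesis and patch clamp.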